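"Another enzyme must be compensating" is the hasty reading when silencing NSD1 changes little in HepG2 liver cancer cells. In fact, the line has almost no NSD1 RNA to begin with, so there is probably little to silence. A peculiarity of the stock has been mistaken for a finding.

**Exercise**

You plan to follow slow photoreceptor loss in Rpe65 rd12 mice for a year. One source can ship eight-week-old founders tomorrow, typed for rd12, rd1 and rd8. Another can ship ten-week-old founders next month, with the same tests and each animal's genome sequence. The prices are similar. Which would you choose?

**Solution**

Both stocks were chosen for one trait, and may have picked up others that will be read as part of it. The mouse line corresponds to HepG2, and an extra retinal mutation to its missing enzyme. Here the error would be to make RPE65 loss look too severe.

Choose the second source, and inspect the sequences. Commercial colonies of another slow model, Mfrp rd6, can carry Pde6b rd10, which rd1 assays miss and which eliminates the outer nuclear layer by six weeks in homozygotes. For rd12, this is only grounds for checking. Read Pde6b exon 13 in each founder, Sanger sequence it if coverage is poor, and exclude carriers. Then look for severely affected pups by optical coherence tomography at four and six weeks.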